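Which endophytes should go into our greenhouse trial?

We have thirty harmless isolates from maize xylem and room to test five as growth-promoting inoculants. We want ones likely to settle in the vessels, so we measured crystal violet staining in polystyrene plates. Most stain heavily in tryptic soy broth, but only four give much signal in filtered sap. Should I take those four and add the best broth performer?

Ranking isolates straight from plastic plates is customary, but it can discard good colonizers. Some xylem bacteria attach poorly to bare surfaces in sap, probably because the cellulose-rich vessel wall is missing. Broth performance cannot tell you which ones those are.

Rescreen before choosing. Prepare carboxymethyl cellulose–dopamine by DMTMM coupling, followed by dialysis and freeze-drying. Make it up to 20 mg/mL in water and add 20 µL of 1 M NaOH to each mL. Leave it in glass-bottomed wells overnight at 37°C, then rinse three times.

Grow every isolate in sap on both coated and plain glass, starting at OD600 0.1, for 24 hours at 28°C. Record growth, stain, and calculate the stained fraction of at least ten fields. Include sterile wells of each type, as the coating may retain crystal violet. Repeat with independent cultures.

A severalfold gain could reorder your shortlist, so keep isolates that attach well after coating in contention. The evidence is narrow and does not cover coated polystyrene, so confirm colonization in your plants.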